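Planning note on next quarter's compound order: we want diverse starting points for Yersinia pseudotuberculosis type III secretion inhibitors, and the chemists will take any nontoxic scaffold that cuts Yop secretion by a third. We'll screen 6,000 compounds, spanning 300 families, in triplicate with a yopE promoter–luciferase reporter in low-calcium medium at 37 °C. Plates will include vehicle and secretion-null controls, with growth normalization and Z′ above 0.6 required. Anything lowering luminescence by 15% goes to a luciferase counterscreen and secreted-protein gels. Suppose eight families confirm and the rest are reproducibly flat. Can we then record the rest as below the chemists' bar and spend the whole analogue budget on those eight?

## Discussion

Triplicates and a Z′ above 0.6 make noise a modest concern, while the counterscreen and gels should remove luciferase inhibitors and other false positives. The eight families are therefore credible. Writing off the rest requires something further, namely that cutting secretion by a third reliably lowers yopE promoter activity by at least 15%.

That link is indirect, and the bacteria create it themselves. In low calcium at 37 °C, they export the negative regulator LcrQ through the secretion apparatus, which relieves repression of the yop genes. A secretion-null strain retains LcrQ and goes dim. A partly inhibited cell, however, keeps exporting it throughout the incubation and may still clear enough to switch the promoter fully on. Luminescence could then stay near the vehicle level while Yop secretion falls by a third or more. A compound that impairs effector export while sparing LcrQ export could be missed too.

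The controls do not resolve this, because Z′ describes the separation between full secretion and none, without showing the shape of the response between them. Replication would simply reproduce a flat result, and growth normalization cannot be relied on to restore proportionality. Since only reporter hits reach the gels, the workflow never examines its own negatives.

There is thus a substantial risk that the screen favours strong blockers and transcriptional inhibitors while missing moderate secretion inhibitors that the chemists would accept. The mechanism is fairly secure, although the number of missed families cannot be predicted.

The remainder should be recorded as inactive in the reporter assay, with secretion untested. Before the whole budget is committed, one or two representatives of each flat family should go through a direct, quantitative assay of secreted Yops, normalized to cell density. Analogue work on the eight can begin meanwhile, with a share held back for any scaffolds recovered.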